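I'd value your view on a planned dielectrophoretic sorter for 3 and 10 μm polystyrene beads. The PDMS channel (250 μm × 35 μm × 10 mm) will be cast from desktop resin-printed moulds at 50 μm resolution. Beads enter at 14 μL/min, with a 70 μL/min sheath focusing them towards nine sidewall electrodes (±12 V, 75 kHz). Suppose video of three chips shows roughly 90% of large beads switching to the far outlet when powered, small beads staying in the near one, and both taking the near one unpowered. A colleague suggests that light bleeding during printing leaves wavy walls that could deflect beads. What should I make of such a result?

Dielectrophoresis moves particles along gradients in electric field strength. In a sufficiently conductive medium, polystyrene beads are repelled from the strong field near the electrodes. The force scales with bead volume and drag with diameter, so a 10 μm bead should drift sideways roughly eleven times faster than a 3 μm bead in the same field. The sheath starts both sizes near the electrodes, allowing the large beads to cross into the far outlet's stream while the small ones stay behind.

Light bleeding can certainly leave wavy walls. To explain your result, though, those walls would have to send large beads to the far outlet only when the voltage is applied. The walls and flow rates are the same with the power off, and then both sizes take the near outlet. Any deflection from wall shape alone is therefore too small to sort them. The flow is also laminar, with a Reynolds number of roughly 10, so gentle undulations should mainly bend the streamlines and let them return. Waviness might slightly alter the exact switching fraction, but that is already included in the performance you measured on three chips.

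I would take the result as good evidence of voltage-controlled, size-selective dielectrophoretic sorting. Report that about 90% of the 10 μm beads are diverted at ±12 V and 75 kHz at your stated flows, alongside the unpowered counts. The printed moulds are adequate for this job.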